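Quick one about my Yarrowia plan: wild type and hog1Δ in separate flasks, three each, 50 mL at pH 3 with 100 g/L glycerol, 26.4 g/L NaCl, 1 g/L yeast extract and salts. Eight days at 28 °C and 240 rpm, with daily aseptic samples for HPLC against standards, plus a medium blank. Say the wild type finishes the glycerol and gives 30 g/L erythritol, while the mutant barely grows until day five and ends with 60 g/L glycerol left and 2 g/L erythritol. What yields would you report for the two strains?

I'd report 0.30 g erythritol per g glycerol consumed for the wild type and 0.05 g/g for hog1Δ, a sixfold difference.

The wild type used all 100 g/L, so its yield is 30/100. The mutant used only 40 g/L, giving 2/40. On glycerol supplied, the figures are 0.30 and 0.02 g/g, so state your basis. Calculate each flask separately and give the mean and standard deviation.

The late growth did make me think of stray wild-type cells taking over. But you have separate flasks and aseptic sampling, and contamination would have to strike all three mutant flasks with similar timing to give a consistent lag. I'd also expect wild-type cells consuming 40 g/L to make considerably more erythritol, roughly 12 g/L if their overall yield applied. A long lag and poor production are just what you'd expect from an osmosensitive mutant in this medium, so I'd take the numbers as they stand and report the five-day lag and residual glycerol alongside them.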